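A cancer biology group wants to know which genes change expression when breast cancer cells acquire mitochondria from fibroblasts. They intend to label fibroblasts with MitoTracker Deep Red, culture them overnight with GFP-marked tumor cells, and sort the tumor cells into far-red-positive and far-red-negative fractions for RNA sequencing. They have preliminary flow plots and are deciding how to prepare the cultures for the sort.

A recipient's far-red signal includes both dye carried in by donor mitochondria and free dye collected by its own mitochondria. Thus, signal = autofluorescence + transferred organelles + leaked dye.

The sorter sees only the sum. Transfer may be rare, whereas leakage reaches every cell, so the sequencing could end up comparing cells that merely differ in dye uptake.

Subtraction afterward cannot repair a mis-sorted tube, so the last term must shrink before mixing. Rinsing is insufficient because donors continue releasing internal dye. It follows that they need time to release it into medium that will be thrown away.

Stain the fibroblasts a day early, rinse with PBS, wash five times with medium, and leave them attached in dye-free medium for about 24 hours. Discard that medium, harvest, and wash the pellet twice.

To estimate what remains, expose recipients to filtered medium conditioned by these donors for the full co-culture duration. Background equals their percent positive minus that obtained with unstained donors. Require a value near zero and no median shift on the sorter itself, since the interval has only limited microscopy support. Confirm key findings with a mitochondrial fluorescent protein, because dye may also cross cell contacts.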